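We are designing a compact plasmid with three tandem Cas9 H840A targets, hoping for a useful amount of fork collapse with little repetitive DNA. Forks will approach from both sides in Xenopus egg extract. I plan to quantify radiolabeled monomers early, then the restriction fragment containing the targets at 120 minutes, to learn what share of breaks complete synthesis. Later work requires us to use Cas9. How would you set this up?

Build a one-target version as well. In egg extract, five tandem H840A targets give efficient collapse of converging forks without detectable completion, while one gives weak collapse with detectable synthesis. Where three falls is not established. If it behaves like five, you would underestimate what the extract can repair.

Pair each plasmid with a nuclease-dead reaction. Obtain the collapsed fraction from early linear and circular monomers as f = 2 × linear/(linear + circular). Normalize the late target fragment to a fragment Cas9 cannot nick and to the dead reaction. Subtract the no-repair value, 1 − f/2, adjusted for replication efficiency, and compare the remainder per collapse. Investigate any shifted bands. Keep three targets if they clearly exceed baseline and equal the single target, and move to one if they repair less.

The scientist writes back, "How dependable is one target, and what if it shows nothing either?"

Its synthesis is highly variable and full repair has not been established, so run several independent experiments. If neither plasmid exceeds baseline, turn to five enzyme-free nicks protected from resealing by Tet repressor. These give control-level synthesis in egg extract, so use them to test your batch before interpreting the Cas9 reactions.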